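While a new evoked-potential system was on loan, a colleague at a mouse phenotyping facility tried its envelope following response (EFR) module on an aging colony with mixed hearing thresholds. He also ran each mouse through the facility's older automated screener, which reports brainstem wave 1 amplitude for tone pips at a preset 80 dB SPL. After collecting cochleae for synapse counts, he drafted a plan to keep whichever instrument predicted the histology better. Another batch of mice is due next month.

The screener's 80 dB SPL preset puts it at a disadvantage. When aging has thinned synapses throughout the cochlea, wave 1 is more informative at 60 dB SPL, even though outer hair cell health varies. The improvement is around half a synapse per inner hair cell, enough to bring it roughly level with a well-chosen EFR. As planned, the comparison could credit the new hardware for a difference that a volume setting would remove.

For the next batch, he should override the preset, verify the speaker calibration, and record at 60, 70, and 80, increasing the averaging wherever the quietest response is hard to see. He should then regress counts on each amplitude individually at the corresponding frequency. The EFR regression should include a distortion product emission measure, which wave 1 scarcely needs.

Both instruments should be judged by root-mean-square error on the same held-out animals, with the level chosen beforehand on training animals. The advice to use 60 rests on limited mouse data, and this will show whether it holds in his facility.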